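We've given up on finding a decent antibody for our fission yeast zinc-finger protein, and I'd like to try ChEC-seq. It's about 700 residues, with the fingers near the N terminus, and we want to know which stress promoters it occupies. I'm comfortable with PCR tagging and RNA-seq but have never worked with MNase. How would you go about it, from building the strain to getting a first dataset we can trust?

I'd tag the C terminus at the native locus, away from the fingers, and pilot the digestion before sequencing. Most protocols are for budding yeast, so expect to tune permeabilization.

1. Amplify a linker-3xFLAG-MNase cassette with kanMX6 and 80 to 100 bp homology arms. Keep the full budding yeast linker, about 33 residues including the FLAG, since your C terminus may sit far from DNA and a shorter one might not reach. Sequence the fusion, blot for it and check stress survival against wild type and the deletion. If function suffers, tag the N terminus.
2. Build a nuclear free MNase control expressed at a similar level, since open stress promoters get cut regardless.
3. Harvest 50 ml at OD 0.5, wash in buffer containing 0.1 mM EGTA and permeabilize with 0.1% digitonin for 5 minutes at 30°C.
4. Add calcium to 2 mM and sample at 0, 0.5, 1, 5 and 15 minutes into EDTA, EGTA and SDS. Extract DNA and look for calcium-dependent smearing. If even free MNase fails, raise the digitonin or spheroplast gently. If only the fusion fails, even under stress, try MNase at the N terminus, nearer the fingers.
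5. Choose an early, lightly digested point, remove large DNA with beads and use library cleanups that retain short inserts.
6. Sequence three replicates of both strains, stressed and unstressed, at 5 to 10 million read pairs each.

Harvest quickly, because spinning and washing can themselves trigger the Sty1 stress response. Trust reproducible peaks enriched over free MNase, especially those sharing a motif. If ChEC stalls, the FLAG tag lets you do ChIP-seq.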